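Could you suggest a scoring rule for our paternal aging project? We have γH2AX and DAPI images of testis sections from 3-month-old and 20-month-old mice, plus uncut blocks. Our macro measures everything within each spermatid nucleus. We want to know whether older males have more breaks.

Before running the macro, co-stain fresh sections with peanut agglutinin and inspect confocal planes stage by stage. Anti-γH2AX might bind the adjoining acrosome, which your macro could count as damage. That cross-reaction is unproven, and reports on round spermatids conflict, so look for yourself. Neither no-primary slides nor bright sex bodies would expose it.

Where γH2AX tracks the acrosome, score the DAPI mask minus an acrosome mask widened by your measured blur. Otherwise, score whole nuclei. Compare ages at matched steps, since elongating spermatids carry real γH2AX around steps 9–12.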